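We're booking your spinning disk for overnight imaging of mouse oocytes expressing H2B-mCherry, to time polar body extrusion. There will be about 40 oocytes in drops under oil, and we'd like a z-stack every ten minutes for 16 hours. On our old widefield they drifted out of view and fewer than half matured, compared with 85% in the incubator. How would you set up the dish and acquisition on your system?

I'd fix the environment and light dose first, since either could explain the poor maturation.

1. Use a glass-bottom dish with 2 to 3 µl drops under equilibrated oil, about ten denuded oocytes each. Microwells or a mesh grid will stop them drifting.
2. Prewarm for two hours and confirm 37°C in a drop. Use M16 with 5% CO2, or M2 without gas, and wash out any IBMX or milrinone thoroughly.
3. Use a 20x dry objective, focus lock and slow stage moves.
4. Start with minimal 561 nm power, 50 to 100 ms exposures, 2x2 binning and 17 planes 5 µm apart. Add brightfield to score extrusion.

Book a pilot night with unilluminated oocytes on the stage and injected siblings in the incubator, to separate light, chamber and injection problems.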